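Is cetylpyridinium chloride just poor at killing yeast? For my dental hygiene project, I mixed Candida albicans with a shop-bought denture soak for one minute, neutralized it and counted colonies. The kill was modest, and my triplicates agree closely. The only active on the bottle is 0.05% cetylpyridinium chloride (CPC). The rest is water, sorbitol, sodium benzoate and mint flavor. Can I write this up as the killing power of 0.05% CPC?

Best answer: That write-up could make CPC look far weaker than it is. Ingredients that kill nothing in a minute can still suppress the active, and benzoate can do this to CPC. Your triplicates would all share that bias.

Run the soak beside 0.05% CPC alone and CPC with benzoate added back, matching concentrations, pH, organic load and timing. If adding benzoate lowers the kill beyond replicate scatter, it is interfering. The evidence comes from limited virus work, so yeast needs this check. Meanwhile, report the soak's performance and say it probably understates CPC alone.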